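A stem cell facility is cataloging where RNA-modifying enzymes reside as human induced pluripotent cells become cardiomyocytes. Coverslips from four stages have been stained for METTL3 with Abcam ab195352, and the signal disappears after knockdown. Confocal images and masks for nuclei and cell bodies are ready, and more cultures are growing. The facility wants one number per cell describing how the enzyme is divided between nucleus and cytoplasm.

Start with what produces fluorescence. In each compartment, mean intensity equals background plus protein concentration times detection efficiency:

In = Bn + en × N, and Ic = Bc + ec × C.

Subtracting backgrounds and dividing gives:

R = (In − Bn) / (Ic − Bc) = (en / ec) × (N / C).

Thus R reflects distribution only when the efficiencies are comparable. Knockdown lowers N and C, so signal vanishes even if ec is zero. Western blots measure denatured protein and cannot establish ec either.

For ab195352 in immunofluorescence, ec is very small. R is therefore inflated, and changes in C barely register. No known correction factor recovers them.

The remedy is to raise ec by restaining with Proteintech 15073-1-AP, which detects both pools. Titrate against depleted cells so that background is not mistaken for C. Before calculating R, confirm that staining follows a cytoplasmic increase seen in clean, blotted fractions and, where feasible, by anti-tag staining of tagged METTL3. The antibody evidence comes from one laboratory, so make these checks in both stem cells and cardiomyocytes.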